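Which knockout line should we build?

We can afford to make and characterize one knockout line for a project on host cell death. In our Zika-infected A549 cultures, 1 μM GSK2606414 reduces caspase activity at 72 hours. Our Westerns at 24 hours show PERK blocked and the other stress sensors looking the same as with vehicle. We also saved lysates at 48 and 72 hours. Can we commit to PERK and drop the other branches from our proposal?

Blot those saved lysates before dropping IRE1α. Your 24-hour result is expected, but by 48 and 72 hours this compound can partly reduce IRE1α phosphorylation too, so your caspase effect could involve either branch.

Run PERK, phospho-IRE1α and total IRE1α for each harvest, and compare phospho/total IRE1α against time-matched vehicle. Don't substitute ATF4 or spliced XBP1, which fade despite continued sensor phosphorylation. If both sensors are down, don't expect titration to untangle them. A PERK knockout remains a useful test of attribution, but keep IRE1α in the proposal until it gives an answer.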